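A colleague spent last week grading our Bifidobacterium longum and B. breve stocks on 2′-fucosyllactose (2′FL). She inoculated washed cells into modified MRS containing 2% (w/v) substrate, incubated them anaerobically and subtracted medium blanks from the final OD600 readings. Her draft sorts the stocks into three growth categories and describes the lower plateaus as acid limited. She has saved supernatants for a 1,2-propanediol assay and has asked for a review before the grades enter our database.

The readings describe growth at 2%, but the grades assume that this concentration lets every stock reach its best yield. Final biomass can rise and then fall as 2′FL increases, so the customary dose can hide nearly half of the attainable growth. That is enough to change a category, however reproducible the measurement. The essential addition is a concentration series.

1. Grow a known utilizer and several stocks on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% 2′FL. Keep the inoculum and final medium strength the same throughout, and add no-sugar and lactose controls.
2. Collect complete curves for about 72 hours in biological triplicate. At intermediate concentrations, a second rise can follow the first plateau.
3. Plot blank-corrected final OD against concentration, and repeat the screen near the maximum. A range of 0.6–0.8% is a sensible first guess, but retain a second concentration because strains may differ.
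4. Run the whole series on any stock still rated weak or moderate. Verify its peak in a separate experiment and calculate the shortfall as 1 − (OD at the screening concentration / peak OD).
5. Enter each OD with its concentration, the peak and any change of category. Until then, describe each value as obtained on 2% substrate and possibly below the strain's maximum yield.

The phrase "acid limited" should come out. A simple acid ceiling predicts a constant yield once sugar is plentiful, and one concentration cannot show that pattern. If yield declines, check starting and final pH and residual sugar, titrate lactose alongside, and use a second source of 2′FL. The saved supernatants cannot settle the grades, because 1,2-propanediol can remain steady while biomass differs substantially.

Support for the decline is still thin, and pH, osmotic effects and impurities all remain possible causes. Our stocks may behave differently, so the existing values must not be doubled as a shortcut.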